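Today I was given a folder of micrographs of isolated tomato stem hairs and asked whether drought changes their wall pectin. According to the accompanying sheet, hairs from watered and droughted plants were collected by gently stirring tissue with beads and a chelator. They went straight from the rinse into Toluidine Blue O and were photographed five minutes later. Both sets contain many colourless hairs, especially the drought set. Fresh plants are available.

Pictures like these arise when a wall contains pectin and the dye has also had time to reach it, so a colourless hair could be missing either condition. Stirred Arabidopsis trichomes are largely pale at five minutes and take about an hour to colour, whereas vortexed ones stain promptly, probably through injuries. My drought hairs might merely be harder to penetrate.

I cannot assume that the same timing holds for tomato. I will collect both groups again under matched stirring conditions and set up closed tubes containing 20 µL of washed hairs plus 20 µL of 0.02% aqueous dye. These will sit in a dark drawer at room temperature, with readings at 5, 30, 60 and 120 minutes and a vortexed portion for comparison. I expect to need around an hour, but will wait longer if many hairs stay faint.

Once neither group's stained fraction is increasing, I will compare them at that shared time, dividing pink-purple hairs by all hairs viewed. If a gap persists, I will check it with Ruthenium Red.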